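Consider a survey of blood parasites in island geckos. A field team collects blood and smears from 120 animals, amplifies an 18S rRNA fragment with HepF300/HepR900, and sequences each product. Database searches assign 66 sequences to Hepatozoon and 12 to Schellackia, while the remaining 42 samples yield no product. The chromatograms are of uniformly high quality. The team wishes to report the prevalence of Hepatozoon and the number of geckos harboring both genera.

The twelve Schellackia sequences were obtained with primers that favor eimeriorinids over their intended target. In a mixed infection, even sparse Schellackia can dominate the product and give a flawless chromatogram. Counting these geckos as free of Hepatozoon would understate both prevalence and co-infection, particularly where Hepatozoon is this common.

First, and most importantly, score all twelve as "Schellackia present, Hepatozoon undetermined."

Second, test them independently, using hemogregarine-specific primers such as the HEMO pair or melt-curve qPCR. Repeating the original PCR would repeat its bias. Gamonts on a smear also establish hemogregarine infection, but smears miss light infections, so "not detected" requires a negative independent molecular test.

Third, if using qPCR, bring the blood extracts to one concentration, such as 10 ng/µl, and include plasmid standards from 5 to 500,000 copies. Place the cutoff where replicates start to differ by more than one cycle. Calibrate melting temperatures with your own controls, look for a second peak, which may lie a degree or two above the Hepatozoon peak, and verify it by sequencing. Omit mixed samples from intensity estimates, since both products fluoresce.

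Fourth, cross-tabulate the methods for each parasite and accept every verified positive. With P positive and U unresolved among N animals, report detected prevalence from P/N to (P+U)/N. Before retesting, this is 66/120 to 78/120, or 55% to 65%. Each of the twelve confirmed to have Hepatozoon adds one co-infection.

Finally, extend qPCR to every gecko if resources permit. Light infections among the 42 without a product may account for more missed Hepatozoon than masking does. A Hepatozoon-only result also cannot exclude Schellackia, which any of these methods can miss.

The evidence for masking comes from few animals, and its strength is unmeasured. Because co-infection is a stated aim, the team should check its primers on known mixtures.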